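Seeing nematode larvae mature on heat-killed bacteria, one might conclude that they have food to spare. A modest dilution can nevertheless halt development, although live bacteria can be diluted much further. Heating probably removes most of the nutritional margin.

A yeast fermenter can look equally secure because ammonia is added automatically to control pH. With diluted salts, however, its nitrogen reserve is small, and secreted protein can suddenly be degraded, possibly through starvation. Both systems may be close to a shortage while appearing to run normally.

**Worked case**

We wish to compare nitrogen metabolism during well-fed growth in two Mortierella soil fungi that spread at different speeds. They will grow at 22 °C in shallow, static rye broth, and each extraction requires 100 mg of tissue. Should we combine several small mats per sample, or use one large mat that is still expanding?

The second option infers reserves from performance, which may give no warning as they dwindle. The broth's free amino acids correspond to the fermenter's nitrogen reserve, but no obvious failure need announce their loss. Oomycetes can take half by 20% coverage and keep adding biomass after exhaustion. If Mortierella does likewise, large mats would present starvation as normal metabolism.

Prefer small mats, and establish their stage by assaying the broth. Since these fungi need their own calibration, measure amino acids and ammonium from 10% to 80% coverage against an uninoculated reference. Select for each species a size that leaves at least half the amino acids, and verify each dish before pooling.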